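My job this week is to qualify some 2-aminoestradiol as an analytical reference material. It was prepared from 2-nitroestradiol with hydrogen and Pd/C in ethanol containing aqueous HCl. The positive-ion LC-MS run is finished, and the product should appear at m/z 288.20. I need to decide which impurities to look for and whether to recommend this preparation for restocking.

Listing only reduction products could leave a gap. A phenolic morphinan can pick up chlorine during Pd/C hydrogenation in HCl, probably on its phenol ring. Extending that thin evidence to my electron-rich phenol is uncertain, but checking is easy. I will add 33.96 and look for 322.16, with a coeluting 324.15 peak about one-third as tall, normally separate from the product. If that pair appears, I will purify this lot and recommend acetic acid instead of HCl for restocking, using chloride-free starting material.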